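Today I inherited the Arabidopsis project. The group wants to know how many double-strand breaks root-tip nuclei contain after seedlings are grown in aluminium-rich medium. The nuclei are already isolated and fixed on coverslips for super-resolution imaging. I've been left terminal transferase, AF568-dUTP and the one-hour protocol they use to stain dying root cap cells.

I need each end to show up, which that protocol never demanded. Its surplus natural dNTPs are probably incorporated well ahead of the bulky dye, leaving some tails invisible. I'll instead use 50 µM dye-dUTP over 10 µM total dNTPs, for 12 hours at 37 °C in a dark, moist box. Support for those numbers is thin, and I can't assume they transfer to plants. I'll vary duration and dNTPs on equally damaged nuclei until background-subtracted counts plateau, making sure my no-enzyme slides stay low.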